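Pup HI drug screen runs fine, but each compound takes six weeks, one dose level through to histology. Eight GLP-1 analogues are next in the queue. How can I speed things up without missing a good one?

I'd run the compounds in parallel against shared controls with an early readout, and reserve full histology for the best two or three.

Try two overlapping batches of four, each with vehicle and a positive control such as exendin-4, if it works in your hands. Randomise within litter, balance sexes and make the vehicle group about twice the size of each treatment group. Measure infarct by blinded TTC at 48 to 72 hours, or by MRI if available, which lets you keep the same pups for histology. Set numbers from your historical variability, probably 12 to 16 per arm, because small groups will lose real hits.

The single dose is your other big risk. Semaglutide can make injured mouse pups hypoglycaemic at a dose where exendin-4 does not, probably masking protection, and other analogues are hard to predict. Choose each dose and interval from potency and half-life, then check weight gain, glucose and ideally drug exposure in a few injured pups first. Measure glucose before dosing and at 0.5, 2 and 24 hours. If it falls, lower the dose, give oral glucose (initially 2 mg/g, with matched controls) and recheck. Add a second dose, about threefold apart, where exposure is uncertain.

Set a lenient threshold beforehand, such as 20% less injury, without requiring significance. Retest borderline compounds, and any with excess deaths at a lower dose. Confirm winners in a fresh cohort at your usual endpoint, since early protection can fade.

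If you expect benefits mainly through later repair, keep your current survival time and save weeks through shared controls and batched MAP2 staining at fewer levels. Your old slides will show how few levels preserve the result.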